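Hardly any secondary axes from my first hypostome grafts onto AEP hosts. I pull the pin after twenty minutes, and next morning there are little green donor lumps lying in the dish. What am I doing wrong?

You're probably pulling the pin too soon. Twenty minutes is often too short for a firm join, so the host sheds the graft when it contracts. Try about two hours.

1. Use animals starved for 24 hours, so gut contents don't push the graft out.
2. Cut a small hypostome piece and immediately make a matching wound in the host. Delay lets the edges round up and seal, which is the next likeliest cause of loss.
3. Place it at mid-column or slightly below, since the host's head inhibits a new axis nearby.
4. Pin it with the cut surfaces touching, endoderm to endoderm, because intact outer surfaces won't join. Small pieces of tubing or Parafilm on the pin can hold them gently together.
5. Leave the dish still at 18 to 20 °C, then withdraw the pin while steadying the graft with forceps. Avoid transfers until morning.

Next time, compare two and four hours on about ten hosts each, counting attached grafts the next morning and axes over days two to five. If both groups shed their grafts, improve the wound contact or try pinning overnight. If green tissue stays attached but induces nothing, check that your pieces include the hypostome tip and graft farther from the host's head.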